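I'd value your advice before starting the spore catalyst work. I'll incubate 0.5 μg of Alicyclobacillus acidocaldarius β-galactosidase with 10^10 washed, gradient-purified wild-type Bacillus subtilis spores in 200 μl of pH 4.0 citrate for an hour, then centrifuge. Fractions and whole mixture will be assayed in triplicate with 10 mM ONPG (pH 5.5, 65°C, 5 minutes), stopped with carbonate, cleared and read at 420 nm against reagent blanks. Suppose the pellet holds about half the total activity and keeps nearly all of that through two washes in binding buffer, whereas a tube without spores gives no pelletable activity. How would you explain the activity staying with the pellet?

Activity could reach the pellet without adsorption if the enzyme precipitated at pH 4.0 or sat in trapped liquid. Your spore-free tube argues against precipitation. The pellet should hold only a few microlitres of the 200, and two washes would remove nearly all of that, so carryover cannot explain half the activity.

The other possibility is that the spores cleave ONPG themselves, which reagent blanks would not reveal. B. subtilis does have β-galactosidase genes, but they are poorly expressed under ordinary conditions, and these mesophilic enzymes are unlikely to do much at pH 5.5 and 65°C. Washing and gradient purification also remove most vegetative cells and debris. To account for your result, dormant spores would have to rival a substantial share of the added thermophilic enzyme near its preferred conditions, which is very unlikely. A spore-only tube would confirm this cheaply. Clearing the reactions already deals with light scattering.

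I would therefore explain the result as adsorption of active enzyme to the spore surface, tight enough to survive washing in binding buffer. At pH 4.0 the enzyme is probably near or below its isoelectric point, which reduces repulsion from the negatively charged coat and allows multiple electrostatic and hydrophobic contacts to hold it. Your experiment would not separate those contributions. For the catalyst work, the useful next check is whether the enzyme stays attached at pH 5.5 and 65°C, since retention in binding buffer does not guarantee retention during a reaction.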